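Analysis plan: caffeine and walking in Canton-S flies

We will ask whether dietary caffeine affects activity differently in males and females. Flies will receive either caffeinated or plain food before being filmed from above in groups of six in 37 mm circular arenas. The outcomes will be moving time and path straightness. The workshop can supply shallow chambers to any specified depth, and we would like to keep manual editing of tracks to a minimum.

All chambers will have an internal height of 3 mm. We will not reduce this to simplify tracking. In young, mated w1118 groups, 2 mm changes walking compared with 3 mm, and the standardised change is approximately one and a half times as great in females. Canton-S flies and caffeine feeding lie outside that evidence, but we will not assume they are exempt, because an unequal response to the chamber could complicate our comparison.

Each arena will hold a single sex, genotype and diet. Metrics will be averaged over its flies, and the video will be the unit of analysis. This largely removes the need to correct identity swaps, and no individual responses will be reported.

Frames within 3 mm of the wall will be assigned to the edge and all others to the centre, because arena-wide means can conceal changes in males' central activity. For each zone, we will subtract the control mean from the caffeine mean within each sex. We will report the difference between those two effects with its confidence interval.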